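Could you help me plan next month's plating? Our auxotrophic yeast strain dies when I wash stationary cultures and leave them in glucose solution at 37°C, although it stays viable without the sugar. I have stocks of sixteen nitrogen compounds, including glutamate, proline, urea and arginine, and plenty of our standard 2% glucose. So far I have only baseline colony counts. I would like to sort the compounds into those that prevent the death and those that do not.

Most people would add each compound to 2% glucose and count survivors. That would probably misclassify some of yours. Killing reaches its maximum around 10 mM, and going up to 2% (110 mM) can conceal a thousandfold rescue while the untreated counts look the same. Choosing the dose matters most.

1. Titrate your strain at 0, 2, 4, 6, 8, 10, 20 and 110 mM glucose. Use washed 48-hour cultures at OD600 1.3 for 72 hours at 37°C, with 2% sorbitol in every tube.
2. Pick the lowest concentration on the killing plateau, making sure you have not simply reached the plating detection limit. The 10 mM figure (1.8 g/L) rests on one strain background, so use it only if you cannot titrate.
3. Run the panel at your chosen dose, with 110 mM alongside as the tougher test.
4. Try each compound at about 1, 10 and 110 mM, since poor nitrogen sources may work only at the top level. Keep arginine to 1–10 mM, because it inhibits growth from 10 mM. Include glucose-free tubes, but retain compounds that are toxic alone. Urea can be harmful by itself and still protect in low glucose.
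5. From colony-forming units, calculate S = final CFU / initial CFU. Protection at each dose is log10(S_compound / S_untreated). Estimate the difference in protection between doses, with a confidence interval.
6. Assay the low-dose supernatant for glucose, so you know that the cells did not survive by exhausting it. Check hits with reactive oxygen and propidium iodide staining after one hour.

Then sort the compounds into those protecting at both doses, those with dose-dependent protection, and those with none detected. Wide intervals in the last group may still conceal modest effects. Do not substitute a shorter incubation at 2%, which is not known to remove the masking.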